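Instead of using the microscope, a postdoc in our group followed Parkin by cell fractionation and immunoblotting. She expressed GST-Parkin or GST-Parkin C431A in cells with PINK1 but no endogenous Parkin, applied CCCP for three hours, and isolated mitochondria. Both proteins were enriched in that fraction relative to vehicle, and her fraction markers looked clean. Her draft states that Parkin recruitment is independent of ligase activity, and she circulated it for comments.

The amount of Parkin on mitochondria depends on both the number of phospho-ubiquitin sites and how many molecules each site brings in. Ordinary Parkin multiplies the sites by depositing ubiquitin for PINK1 to phosphorylate. A self-associating tag can bypass that feedback, probably by bringing partners along and adding avidity. GST is a dimer, so her inactive mutant may be enriched because of its tag. A blot reports that accumulation just as an image would, and her wild-type control cannot expose it.

She should fractionate wild type and C431A with both GST and HA tags, at similar expression, with and without CCCP. If the tag is responsible, HA-C431A will be recruited poorly while GST-C431A is enriched. She should also add A320R to GST-C431A. This disrupts phospho-ubiquitin binding and should abolish the enrichment.

The evidence for tag rescue comes from overexpression in one cell line, so these lanes are her check that it applies here. Any claim about the need for catalysis should rest on the HA pair, and the GST bands do not establish restored mitophagy.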